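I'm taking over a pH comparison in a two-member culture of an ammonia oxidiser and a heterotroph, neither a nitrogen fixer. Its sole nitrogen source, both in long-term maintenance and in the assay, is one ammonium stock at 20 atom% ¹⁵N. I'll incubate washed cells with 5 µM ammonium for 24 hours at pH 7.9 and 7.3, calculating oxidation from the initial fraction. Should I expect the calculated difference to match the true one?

A small pool, a day of recycling and a denominator set at time zero make me pause. If something treated as fixed actually moves, the estimate inherits the discrepancy. In lake water, ammonium regenerated from unlabelled organic matter thins the tracer, and unequal thinning could fake a 10–15% inhibition with beautifully straight time courses.

For that to happen, though, there must be nitrogen with a different label. These cells are built from the same stock that I'll feed them. Whatever they release is also about 20% ¹⁵N, so even rapid recycling leaves the fraction where it began.

I expect the calculated difference to match the true one within measurement error. I'll divide labelled product accumulation by 0.20 and compare the rates directly.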